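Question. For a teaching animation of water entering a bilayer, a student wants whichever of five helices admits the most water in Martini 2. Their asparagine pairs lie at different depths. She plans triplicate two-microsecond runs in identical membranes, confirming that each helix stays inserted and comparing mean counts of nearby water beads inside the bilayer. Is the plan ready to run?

Model answer. This resembles ranking an activity by a by-product, which shortchanges candidates that act without producing it. Colony sliminess can likewise underrate bacterial capsule production, probably because the polymer must also be shed.

With helices, central polar residues can help peptides cross by depleting lipid tails without admitting water. Evidence across laboratories is mixed, so someone ranking crossing ability should count midplane tail beads too, and check against barriers.

That error requires a gap between what is counted and what is wanted. This student wants water entry itself. A central pair may well disrupt the core while staying dry, but that cannot change which helix is wettest. She should run the plan as written.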